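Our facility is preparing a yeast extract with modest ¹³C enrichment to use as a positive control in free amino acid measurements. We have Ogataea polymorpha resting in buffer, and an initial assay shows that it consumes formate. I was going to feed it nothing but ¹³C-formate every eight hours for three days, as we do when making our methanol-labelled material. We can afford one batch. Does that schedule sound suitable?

Collect the batch at roughly 24 hours. Formate yields as little as half the NADH that methanol does, so resting cells probably starve, and their unlabelled reserves dilute the free amino acids. Two more days of tracer could buy you a weaker control. At every feed, calculate the formate concentration lost per hour per unit of cell density, and extract at once if it plunges. This timing has only slender support, from Komagataella phaffii, so keep a small portion fed until day three and compare enrichments before making another batch.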